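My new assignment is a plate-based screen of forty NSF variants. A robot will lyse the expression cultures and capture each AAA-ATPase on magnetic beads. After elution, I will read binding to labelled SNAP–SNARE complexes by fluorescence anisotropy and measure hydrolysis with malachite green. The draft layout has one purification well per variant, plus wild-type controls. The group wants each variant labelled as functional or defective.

I need two purification wells per culture, including the controls. Nucleotide exposure during purification can decide how a variant scores, so one condition risks both false hits and missed defects. Briefly adding ATP to the reading plate cannot be trusted to fix that. The robot should split cultures before lysis, with 1 mM ADP in one set's lysis, wash and elution buffers and none in the other's. I will level final ADP, score against similarly treated wild type and flag disagreements. Generality beyond one enzyme is untested, so one paired row goes first.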